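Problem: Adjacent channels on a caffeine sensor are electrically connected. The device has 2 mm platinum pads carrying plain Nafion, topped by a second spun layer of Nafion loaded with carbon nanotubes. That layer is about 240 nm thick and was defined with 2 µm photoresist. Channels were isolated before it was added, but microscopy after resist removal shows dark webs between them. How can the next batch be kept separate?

Raise the resist to 15–20 µm for the nanotube layer, using AZ 4620 or a similar product. Deep openings help each pad become a separate pool as solvent leaves.

Judging 2 µm against the 240 nm solid overlooks the solvent. Dividing by a solids volume fraction near 0.003 gives about 80 µm of wet coating. Shallow resist probably remains underneath while a continuous film develops, and its remnants become webs. Thinner resist may seem attractive because it traps less liquid, but it would stay submerged even longer.

Base the loaded dispersion on one part 5% Nafion plus five parts isopropanol. Coat at 750–1000 rpm for 3–10 seconds, then cure by convection at 120 °C for 20 minutes.

Before committing the batch, take an offcut bearing your smallest pads through liftoff to find conditions that clear the baked resist. Check channel isolation, pad loss, rims and thickness within the pads. Treat remaining webs first by diluting further or spinning faster. These checks matter because the evidence is one group's practice, and the lowest workable resist height is unknown.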